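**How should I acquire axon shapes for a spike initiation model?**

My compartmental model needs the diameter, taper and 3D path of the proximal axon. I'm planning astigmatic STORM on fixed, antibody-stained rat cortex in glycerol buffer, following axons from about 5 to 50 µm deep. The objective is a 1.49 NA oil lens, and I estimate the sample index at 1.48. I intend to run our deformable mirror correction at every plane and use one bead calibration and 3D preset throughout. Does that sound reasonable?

**Best answer**

Increase the astigmatism as you follow each axon deeper, and keep your mirror correction running. With one preset, you will lose z encoding tens of micrometres into this preparation, even though its index is close to the oil's. Spots lose their ellipticity and neighbouring planes cannot be stitched, which leaves you without a usable 3D path. The likely culprit is higher-order spherical aberration left after correction.

Here is how to proceed.

1. Record your near-coverslip calibration, plotting the difference between x and y spot widths against z. Your existing preset is fine in that region.

2. List the depths of your planned focal planes and simulate the point spread function at each, using your own optics and buffer. I would start by modelling the index mismatch and subtracting only the modes your mirror corrects, then adjust the model as needed.

3. For each depth, vary the simulated astigmatism until the calibration curve stays constant, using the curve from step 1 as your initial target. Save the amplitudes in a table. This is the step that restores z encoding, so calculate the values for your microscope.

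4. At each plane, run the adaptive correction and then add the amplitude from the table. You need both, because correction is what improves detection and lateral resolution.

5. Convert the width differences to z, merge the planes, and extract the centreline and cross-sections for your compartments.

Two shortcuts will let you down. Judging by the x–y image fails because sharp lateral detail says nothing about whether z is right. Recalibrating the old preset at depth also falls short. Axial error is roughly the uncertainty in width difference divided by the curve's slope, and recalibration cannot steepen that slope.

This approach works to 50 µm in slices like yours. Beyond that, background fluorescence hinders correction and detection, and more astigmatism will not remove it. Choose axons within your planned range, and build the amplitude table before your first session.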